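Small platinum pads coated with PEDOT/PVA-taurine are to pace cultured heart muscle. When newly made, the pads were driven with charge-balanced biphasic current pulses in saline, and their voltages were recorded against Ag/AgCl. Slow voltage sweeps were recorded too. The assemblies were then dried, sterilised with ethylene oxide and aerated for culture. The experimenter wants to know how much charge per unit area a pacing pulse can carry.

Take the baseline from pulse tests on sterilised, fully rehydrated pads.

A current I lasting t delivers charge density It/A over geometric area A. Recorded voltage comprises an immediate access step plus polarisation, so subtracting that step isolates polarisation. The limit is therefore It/A when end-of-cathodic polarisation reaches −0.6 V against Ag/AgCl.

This depends on rapidly available charge, whereas sweeps also count slowly available charge. Sweeps can thus look unchanged while processing lowers the limit. Sparse evidence suggests it does, by an amount you must measure.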